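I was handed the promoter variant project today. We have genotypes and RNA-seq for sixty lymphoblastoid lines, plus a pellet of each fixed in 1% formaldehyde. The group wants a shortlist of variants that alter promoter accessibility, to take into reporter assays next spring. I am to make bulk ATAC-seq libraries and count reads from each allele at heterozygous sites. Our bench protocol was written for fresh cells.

My allele counts depend on promoter coverage, and these pellets are crosslinked, so I shouldn't simply inherit our 37 °C tagmentation. Running it at 55 °C for 30 minutes should lift transcription start site enrichment by about half, even though it would lower it in fresh nuclei. I'll lose a little enhancer coverage and must budget for extra mitochondrial reads. The benefit isn't widely established, so I'll first compare enrichment and usable promoter reads at both temperatures on spare pellets, then hold one temperature for all sixty lines.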